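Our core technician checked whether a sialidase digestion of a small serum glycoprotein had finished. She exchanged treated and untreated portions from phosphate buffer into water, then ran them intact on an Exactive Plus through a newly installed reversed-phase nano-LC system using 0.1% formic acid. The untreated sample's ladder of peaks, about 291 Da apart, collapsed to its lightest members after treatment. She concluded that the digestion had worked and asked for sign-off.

Accept her interpretation and finish the routine completeness check. The ladder matches sialic acid residues at 291.095 Da, and its collapse is what sialidase should produce.

A ladder deserves more suspicion when the protein has been exposed to trifluoroacetic acid. That additive creates satellites 113.993 Da apart, which may withstand 100 V of in-source CID on this instrument and call for All Ion Fragmentation at 10 eV. Her separation used formic acid on a new system, and the samples came from phosphate buffer and water, so that cause is absent. Extra collision energy would have no such adducts to remove and could itself detach sialic acid.

She should confirm that the product masses match the expected desialylated forms, then extract the signals for the sialylated forms across their full elution windows. The untreated portion, acquired with the same settings, shows that those forms survive the measurement. If none remains above the detection threshold in the digest, she can record the reaction as complete within that limit and release the sample.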